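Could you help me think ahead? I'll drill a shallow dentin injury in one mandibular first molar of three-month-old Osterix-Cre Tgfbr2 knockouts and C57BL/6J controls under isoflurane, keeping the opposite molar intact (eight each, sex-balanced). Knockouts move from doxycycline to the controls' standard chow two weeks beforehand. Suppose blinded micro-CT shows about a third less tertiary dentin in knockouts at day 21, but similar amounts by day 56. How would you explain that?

My first thought is that a gap at day 21 which closes by day 56 looks like a difference in timing. Shallow injury mainly prompts surviving odontoblasts to make reactionary dentin, and TGF-beta released from the matrix is one of their cues.

Could sore teeth reduce feeding and slow repair? To create this gap, undernutrition would have to be substantial and worse in knockouts. A shallow, one-sided lesion leaves the incisors and opposite molars working, both groups are drilled, and they share a diet for two weeks beforehand. I'd expect a brief weight dip at most, far too little to cost a third of the dentin.

Then I wonder what the micro-CT assumes. Its usual thresholding methods come from bone and rely on well-mineralized tissue spanning several voxels. Tertiary dentin contrasts well with pulp and should be resolvable with voxels of a few micrometers, but its newest layer is poorly mineralized. Some of the deficit could therefore be late mineralization instead of late secretion, although either means slower repair.

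I also note that C57BL/6J controls lack both the Cre transgene and the doxycycline history. Osterix-Cre has its own skeletal and dental effects, but these are mainly developmental and are reduced by doxycycline suppression. A large baseline defect should show in your intact molars, though Cre-positive, Tgfbr2 wild-type mice on the same regimen would make the attribution firmer.

I'd explain the result as delayed tertiary dentin formation, with Tgfbr2 in Osterix-expressing cells supporting the early response but probably not being essential for eventual repair. Controls likely plateau as the stimulus fades, while knockouts catch up through other signals, such as BMP, Wnt or sensory neuropeptides, or through cells that escaped recombination. Confirming deletion in odontoblasts at injury would help distinguish those routes, and day 21 histology would separate reduced matrix from delayed mineralization.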